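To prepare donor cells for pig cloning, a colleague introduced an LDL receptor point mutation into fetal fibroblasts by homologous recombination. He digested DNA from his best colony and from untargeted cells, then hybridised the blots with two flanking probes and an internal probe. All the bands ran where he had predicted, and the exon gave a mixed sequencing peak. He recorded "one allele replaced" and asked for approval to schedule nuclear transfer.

Approval should wait until he has measured how strong the normal band is. Its position cannot distinguish replacement from a tandem duplication that extends beyond the restriction sites and preserves a normal copy beside the mutant one. Both structures produce his bands and his mixed peak.

He should reprobe the membrane for an unlinked locus to correct for loading, using unsaturated exposures. In each lane, he divides the normal band's signal by the loading signal, then divides the colony's value by that of the untargeted cells. Replacement gives about one half, with normal and targeted bands near 1:1. One retained normal copy gives about one, with bands near 2:1. If the blot is too uneven to quantify, digital PCR can distinguish two total copies from three. Counting total copies also separates duplication from contamination with untargeted cells.

Reports are too sparse to give a rate for this event, but checking costs far less than a pregnancy. For now, his record should read "mutation present, fragments consistent with targeting". Three copies would warrant genome sequencing or another colony.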